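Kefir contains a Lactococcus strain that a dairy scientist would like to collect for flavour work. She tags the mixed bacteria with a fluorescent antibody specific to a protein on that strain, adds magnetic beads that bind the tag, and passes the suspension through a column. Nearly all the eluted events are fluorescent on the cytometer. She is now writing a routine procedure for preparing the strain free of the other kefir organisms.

Consider how her readout arises. A cytometer records one event per particle, so a lactococcus joined to two unlabelled rods scores as one positive. Counted by cells, however, purity is T / (T + F + A), where T is targets, F is free outsiders and A is attached outsiders. Column washes reduce F. They leave A, which is also the term hidden within the positive gate.

Reducing A requires cutting the contacts between cells, which seem to be made of protein. Once antibody and beads are bound, she should wash away any serum, which would inhibit the enzyme, and incubate the pellet in roughly 500 µL of 0.25% trypsin-EDTA at 37 °C for 15 minutes. Only then should she run the column. Attached cells become free cells and wash through, while the target can remain fluorescent and magnetic.

Whether her antigen tolerates this is unknown. She should compare digested and undigested halves of one sample, examining both flow-through and eluate, and digest more briefly if targets escape. Plates and sequencing will reveal outsiders that fluorescence misses.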